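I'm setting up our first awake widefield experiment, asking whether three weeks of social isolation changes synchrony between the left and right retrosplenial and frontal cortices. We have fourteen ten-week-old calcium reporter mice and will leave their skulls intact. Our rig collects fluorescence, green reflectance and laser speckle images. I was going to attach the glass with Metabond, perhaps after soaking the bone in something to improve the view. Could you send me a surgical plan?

Get every bubble out before the layer over the skull hardens. To make that practical, mount your glass with Norland Optical Adhesive 61, which stays liquid until you apply UV. Metabond-type cements and superglue keep setting as you work and often leave blind spots you cannot repair. Each spot removes both members of a left-right pair.

Drop the soak as well. You should not expect extra visible vessels from EDTA, and a skull cleared with urea and detergent may be nearly opaque by your final session.

Here is the order I would follow.

1. Clean and dry the skull, then glue on a plate enclosing both hemispheres. Keep that glue outside the viewing area and give it ten minutes to dry.
2. Dab NOA61 in the middle only, since a full well creeps up the rim and leaves an uneven surface.
3. Tease out bubbles and set down a 10 mm coverslip, 0.15 mm thick.
4. Fill the remaining space from the sides with a fine tip, without smearing the top.
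5. Go over it under the microscope until you find no bubbles at all.
6. Shield the eyes and cure at 310–330 nm for roughly two to five minutes. Try a test drop beforehand, and stop once it is solid to limit heating.
7. Put a cap on before cementing around the plate, and leave it on between recordings.

Take quality images that day and at least weekly. Flaws appear black in speckle maps of 1/K², where K is local standard deviation over mean intensity. Divide their area by the window's, and discard those pixels and their mirror partners. For clarity, track the percentage of vessel pixels in Otsu-thresholded 530 nm images, with rim and flaws masked.

The evidence is thin and not all labs agree, so run these checks on your first couple of mice before doing the others. Mild clouding is possible after two weeks.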